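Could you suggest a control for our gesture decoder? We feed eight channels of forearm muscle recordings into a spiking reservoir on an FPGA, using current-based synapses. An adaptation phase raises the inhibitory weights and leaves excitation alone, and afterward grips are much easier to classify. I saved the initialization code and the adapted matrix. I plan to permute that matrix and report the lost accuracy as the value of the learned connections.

Permuting can destabilize the reservoir by separating each neuron's inhibition from its drive, so the loss may exaggerate that value.

Instead, generate an unadapted reservoir with your initialization code. Calculate g, mean inhibitory charge per spike divided by mean excitatory charge, for both reservoirs. Multiply the new inhibitory weights by g_adapted/g_initial and freeze them. Replay the same recordings, verify comparable spiking, and train a new decoder.

This alone may restore almost the whole gain. Credit learned connections only with the held-out advantage that remains, and try harder gestures if both score almost perfectly.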